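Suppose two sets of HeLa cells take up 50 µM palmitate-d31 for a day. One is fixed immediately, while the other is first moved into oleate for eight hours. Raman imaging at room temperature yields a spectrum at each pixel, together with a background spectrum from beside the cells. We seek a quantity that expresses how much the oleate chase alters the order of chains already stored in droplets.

Each labeled chain contributes a C–D band whose width and position increase with disorder. If one index x captures that variation, the lipid contributes a shape y(x), scaled by an amount α. Adding background b and a baseline linear in wavenumber ν gives

s = αy(x) + βb + γν + δ.

We therefore estimate x by least squares, with α, β ≥ 0, wherever the signal is strong.

However, minimization returns an answer even when no y(x) resembles the data. The reference family must consequently include the narrow, low-wavenumber band expected before the chase. Palmitic acid-d31/oleic acid mixtures fail this condition: their liquids are disordered, and palmitic-rich spots apparently mix unevenly.

DPPC-d62 supplies ordered chains, and DOPC progressively disorders them across nearly the full cellular range. Hence we define x = DOPC/DPPC-d62, measure dried mixtures from 0 to 8, and smoothly interpolate their slope-corrected, normalized spectra over 2000–2300 cm⁻¹.

Unchased droplets should fall near zero. Since x cannot be negative, those peaking below pure DPPC-d62 are out of range. This family is justified chiefly by overlay, so check residuals in both sets.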